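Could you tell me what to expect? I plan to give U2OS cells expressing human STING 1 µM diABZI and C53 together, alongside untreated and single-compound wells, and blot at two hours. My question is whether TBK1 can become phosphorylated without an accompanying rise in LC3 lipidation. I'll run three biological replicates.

Your design resembles those in which a blocker removes two things and only one gets counted. In binding assays, for instance, an unlabelled competitor can lower binding of a peptide-bearing tracer even on cells thought to lack the receptor, possibly by displacing nonspecific contacts, so the receptor's share can be inflated.

Likewise, co-added C53 can keep STING in pre-Golgi puncta that still signal, so missing lipidation may reflect failed transport instead of a closed proton channel. Labs disagree about this, and for a claim about the channel you would need to check trafficking by imaging and delay C53 until Golgi arrival.

But you ask only whether two outputs can be separated, and phosphorylation without lipidation shows that, whichever way C53 achieves it. Expect diABZI to raise both, and C53 to remove most of the lipidation while sparing phospho-TBK1. Go ahead with simultaneous addition.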